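Dear Mira,

What does a control really take away? Gene editors who write a stop signal into a gene often compare protein loss against an editor aimed nowhere. But merely aiming its DNA-nicking part at the gene can lower protein, for unknown reasons, so editing is overestimated.

Biochemists meet this with a carrier that hands the small protein ubiquitin to an enzyme. Omit the carrier and the product vanishes, yet with one shortened enzyme, even a carrier unable to hold ubiquitin yields product. Both controls remove more than the activity being tested.

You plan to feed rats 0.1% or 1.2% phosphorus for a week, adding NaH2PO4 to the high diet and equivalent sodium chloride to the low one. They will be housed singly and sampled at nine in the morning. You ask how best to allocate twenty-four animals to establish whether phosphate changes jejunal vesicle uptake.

Your control also lacks two things at once, and replication cannot separate them. Phosphate corresponds to the edit, and the salt's acidity to the nicking. Sodium chloride supplies no such acid. Uptake can climb on acidic high-phosphate food, whereas pH-matched diets haven't reproduced that climb, so you might invent a stimulation by phosphate. Reports conflict and acid isn't proven responsible, so test it.

Instead of disabling the agent, as those researchers can, keep it and remove the acidity. Allocate eight rats each to the base, your acidic diet, and a blend containing 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Adjust base and blend to pH 7.2 in water slurries, and balance both cations throughout. Attribute a rise to phosphate only if the blend produces it too.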